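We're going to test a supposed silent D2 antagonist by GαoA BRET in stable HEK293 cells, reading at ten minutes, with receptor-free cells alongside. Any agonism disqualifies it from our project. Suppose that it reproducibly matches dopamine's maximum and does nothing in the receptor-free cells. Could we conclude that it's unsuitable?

An amplified signal can hit its limit early and conceal differences in strength. Similarly, a protein densely coated with a chemical tag favours tag-specific B cells so heavily that further dominance barely shows. At GαoA, even a D2 agonist reported inactive in cAMP assays can give a full-height curve. Labs disagree, so before quoting efficacy or bias you would check with aripiprazole, then use less amplified readouts and dopamine-normalised transduction coefficients.

Your decision, though, turns only on whether activation exists, and amplification needs some activation to work on. So yes, that result would rule the compound out. Run the assay as planned and, if that curve appears, record D2 agonist activity and drop it.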